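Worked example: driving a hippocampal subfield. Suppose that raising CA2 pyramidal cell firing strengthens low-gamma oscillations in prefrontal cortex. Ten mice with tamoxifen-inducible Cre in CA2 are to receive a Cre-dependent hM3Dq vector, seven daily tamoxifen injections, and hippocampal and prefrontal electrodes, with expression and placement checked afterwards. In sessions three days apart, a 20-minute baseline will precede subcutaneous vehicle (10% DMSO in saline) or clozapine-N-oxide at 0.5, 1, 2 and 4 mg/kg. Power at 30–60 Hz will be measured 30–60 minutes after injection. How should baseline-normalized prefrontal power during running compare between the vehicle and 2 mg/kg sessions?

I'll start where the signal originates. Tamoxifen lets Cre recombine the vector in CA2 cells, and that change is permanent, so hM3Dq remains after the tamoxifen clears. Missed or stray expression would show in the histology. Subcutaneous CNO then enters the blood, where much is cleared and a small fraction becomes clozapine, which enters the brain readily and activates hM3Dq potently. The 30–60 minute window should fall well within the response, and three days should leave essentially no drug for the next baseline.

Some of that clozapine could instead reach native serotonin, muscarinic or histamine receptors and alter cortical rhythms. To change my prediction, this would have to cancel the CA2 effect. At 2 mg/kg CNO, I expect clozapine exposure to be low, enough for the very sensitive designer receptor but probably too little for a large native effect. CNO in mice lacking hM3Dq would be needed to demonstrate that attribution, since a dose response alone could arise either way, but I have little reason to expect the direction to change.

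Next, Gq signalling raises CA2 firing, which by the premise strengthens prefrontal low gamma. The electrode records that activity, and the analysis discards everything outside 30–60 Hz and outside running. Could a shift in running speed distort what remains? Excluding immobility removes the largest behavioural difference, and a modest speed change within running is unlikely to erase a driven increase. Finally, dividing by each session's baseline removes stable differences in electrode gain, while injection stress, DMSO and habituation are shared with the vehicle session.

I therefore expect baseline-normalized prefrontal 30–60 Hz power during running to be higher after 2 mg/kg CNO than after vehicle. Vehicle should stay near its baseline, and CNO should rise above it, by an amount the information given doesn't determine.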